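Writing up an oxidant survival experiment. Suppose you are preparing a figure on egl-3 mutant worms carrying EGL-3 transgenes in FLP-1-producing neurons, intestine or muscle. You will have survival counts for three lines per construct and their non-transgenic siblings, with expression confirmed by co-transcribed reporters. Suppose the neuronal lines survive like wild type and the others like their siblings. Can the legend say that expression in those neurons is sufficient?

Yes. Convertase rescue can mislead when transgenes aimed at distant tissues also work, as happens with EGL-3 in the daf-28 dauer assay. Labs see different patterns, so each phenotype needs its own tissue comparison. Yours includes one, and only one cell group rescues. This is an ordinary outcome that takes the usual reading.

1. Plot each line beside its non-transgenic siblings, because they control for background and plate conditions.
2. Include wild-type survival, so that readers can see the neuronal rescue is complete.
3. Show reporter expression for intestine and muscle, because a failure to rescue means little if the construct is silent.
4. Name the phenotype in the legend, because the same enzyme can give another pattern in another assay.
5. Keep the claim to sufficiency, because calling these neurons necessary would require removing the native enzyme from them.

This figure needs no further experiment. Write that EGL-3 expression in FLP-1-producing neurons, but not intestine or muscle, is sufficient to restore oxidant survival.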